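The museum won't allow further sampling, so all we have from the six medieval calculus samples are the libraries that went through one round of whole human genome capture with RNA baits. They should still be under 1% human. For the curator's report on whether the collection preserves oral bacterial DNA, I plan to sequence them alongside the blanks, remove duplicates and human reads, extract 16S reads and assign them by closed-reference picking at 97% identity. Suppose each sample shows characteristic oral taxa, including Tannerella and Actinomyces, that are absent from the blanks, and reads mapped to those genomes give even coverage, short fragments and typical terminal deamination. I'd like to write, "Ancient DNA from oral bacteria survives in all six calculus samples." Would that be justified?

The proposed sentence requires that the DNA be from oral bacteria, that it be old, and that it belong to each of the six samples. It makes no claim about abundance or community composition.

The most obvious concern is that these libraries were enriched for something else. Human capture can favour certain bacterial fragments and shift their lengths and proportions. However, libraries that remain under 1% human consist overwhelmingly of other material, and selection cannot manufacture oral bacterial genomes. Any bacterial contamination from baits or reagents would also be expected to lack the ancient damage pattern. Capture would thus limit a quantitative profile, but it does not undermine a positive detection.

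Identification is the next possible weakness. Short 16S fragments assigned at 97% identity can be misplaced, and Actinomyces has environmental relatives. Yet the identification would not rest on 16S alone. Reads borrowed from distant relatives tend to pile up in conserved regions, whereas even coverage across several characteristic oral genomes, including Tannerella, supports those organisms or their close relatives. Taxa missed by closed-reference picking do not affect the claim.

Modern oral DNA from handling could supply the right names, but would not explain short fragments with typical terminal deamination. Importantly, that damage would be seen in reads mapped to the oral genomes themselves, so it could not be credited to unrelated soil DNA in the library.

Finally, one well-preserved sample might leak into the others through handling or index misassignment. Such leakage should also reach the blanks sequenced alongside them, and it is a poor explanation for genome-wide evidence in every sample with those taxa absent from the blanks.

If the results are as described for each sample, the sentence is justified. The analysis can go ahead as planned, and the curator can be told, "Ancient DNA from oral bacteria survives in all six calculus samples."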